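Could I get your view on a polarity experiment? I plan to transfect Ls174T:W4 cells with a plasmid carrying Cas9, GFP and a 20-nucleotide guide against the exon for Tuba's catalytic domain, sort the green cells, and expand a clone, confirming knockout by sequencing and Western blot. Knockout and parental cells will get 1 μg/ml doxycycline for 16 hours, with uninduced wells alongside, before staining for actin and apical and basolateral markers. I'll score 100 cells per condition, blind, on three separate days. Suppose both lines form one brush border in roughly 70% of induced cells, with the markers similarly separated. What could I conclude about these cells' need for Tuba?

With one guide and one clone, my first thought is that Cas9 could have cut somewhere besides Tuba. That would matter if the clone polarized badly, because you couldn't tell which lesion was responsible. But yours polarizes as well as the parent. For off-target damage to mislead you here, it would have to compensate for losing Tuba and bring both brush border frequency and marker separation back to normal. That is a remote coincidence, so it doesn't change my reading.

Sequencing and the blot establish that Tuba is gone, the uninduced wells show how much polarization depends on doxycycline, and blind scoring of 300 cells per condition should readily expose a large defect, although a difference of a few percentage points could escape you.

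So I would conclude that these cells don't need Tuba to form a single brush border or to separate apical from basolateral markers within 16 hours of induction. Whatever Tuba normally contributes, they can reach that endpoint at about the usual frequency without it.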